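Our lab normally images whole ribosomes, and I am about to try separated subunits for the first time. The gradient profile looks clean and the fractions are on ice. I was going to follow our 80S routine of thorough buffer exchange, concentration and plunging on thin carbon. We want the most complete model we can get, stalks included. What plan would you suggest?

Keep sucrose in the sample, at about 12% while you concentrate and about 1.2% after a final tenfold dilution. The thorough exchange that suits whole ribosomes can aggregate individual subunits and disrupt their exposed rRNA. Few preparations underpin those numbers, so freeze a small range and examine clumping and contrast.

Afterwards, assess the stalks and expansion segments on their own, since they can be damaged on carbon while the core reaches 2 Å. Wherever density is lacking, try a preparation richer in sucrose before offering a biological explanation.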